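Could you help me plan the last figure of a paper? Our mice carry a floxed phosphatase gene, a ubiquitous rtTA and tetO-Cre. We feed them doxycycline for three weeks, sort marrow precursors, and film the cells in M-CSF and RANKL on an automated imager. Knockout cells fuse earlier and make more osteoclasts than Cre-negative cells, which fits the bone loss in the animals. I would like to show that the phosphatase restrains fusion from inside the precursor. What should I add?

Your movies come from cells that underwent two changes together: they lost the phosphatase, and they spent weeks in an animal whose other tissues were losing it too. Altered stromal signals or hormones can leave precursors primed to fuse. Sorting matches surface markers but does not erase that exposure, so the whole difference could have been acquired from the surroundings. The experiment to add is deletion in the dish.

1. Take mice with the full inducible system and Cre-negative littermates, none of which has ever had doxycycline. This matters most. Check that the allele has not already recombined through leaky Cre expression.
2. Prepare marrow macrophages and divide each animal's cells between doxycycline and vehicle before adding RANKL. Choose the dose and duration in a pilot of deletion and viability.
3. Verify loss of the phosphatase by immunoblot or genomic qPCR, since a fluorescent reporter can exaggerate deletion.
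4. Film at your usual RANKL dose and a submaximal one, with M-CSF alone as the negative control. Also measure TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.
5. Calculate doxycycline minus vehicle for each mouse. Subtract the Cre-negative mean from the Cre-positive mean, which removes effects of doxycycline itself.
6. Compare the confidence interval for that estimate with the effect in your current movies.

If earlier fusion reappears, you have support for your claim. If efficient deletion gives little change and the interval excludes your original effect, action in other cells is more likely, and lineage-restricted Cre lines can locate them. A role in earlier progenitors, or one needing signals absent from culture, would remain possible.

Evidence for this kind of carry-over is narrow, so only the test will tell you whether it affects your gene. Meanwhile, describe the movies as showing greater osteoclast-forming capacity, with the site of action unresolved.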